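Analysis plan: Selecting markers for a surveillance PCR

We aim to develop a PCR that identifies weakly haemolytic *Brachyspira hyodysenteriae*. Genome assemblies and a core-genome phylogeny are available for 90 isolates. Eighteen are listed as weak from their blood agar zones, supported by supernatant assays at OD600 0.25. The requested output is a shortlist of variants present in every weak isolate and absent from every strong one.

The shortlist depends on every weak label being correct. An isolate can appear weak in both existing tests, reach full activity in a denser culture, and carry the variants typical of strong isolates. Just one such isolate in the weak group could make our filter discard a useful marker. We will therefore settle the phenotypes before filtering.

**Order of work.** All eighteen candidates will be retested. Those outside the subclade containing most known European weak isolates will go first, accompanied by a member of that subclade.

**Harvests.** Independent cultures will be sampled at OD600 0.25 and 0.55, within about 0.05, with a matched strong reference and known weak control at each density. Pilot growth curves will set equivalent points if our medium or photometer requires it. Because 0.55 is provisional, we will add a later sample wherever activity is still increasing.

**Measurement.** Supernatants, sterile broth and detergent will be incubated with washed sheep erythrocytes. Percentage lysis will be calculated from absorbance as 100 × (sample − broth)/(detergent − broth). Saturated assays will be repeated with diluted supernatants.

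**Group assignment.** We will test each isolate against the reference within each density, adjust for multiple comparisons and assess differences against control variability. Only isolates clearly lower at both harvests will join the weak group. Those that reach the reference will join the strong group with a density-dependent flag. Candidates lacking the later measurement will remain unresolved and be omitted. Genotype will never determine a label, since that would make marker discovery circular and could obscure separate origins of weakness.

**Marker search.** We will apply the filter to the revised groups, then repeat it without flagged isolates to assess stability. How often labels need revising is not known, so we will report any changes. If the weak isolates share one lineage, shortlisted variants may identify only that ancestry. The PCR will not be presented as a test of ability to cause disease.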